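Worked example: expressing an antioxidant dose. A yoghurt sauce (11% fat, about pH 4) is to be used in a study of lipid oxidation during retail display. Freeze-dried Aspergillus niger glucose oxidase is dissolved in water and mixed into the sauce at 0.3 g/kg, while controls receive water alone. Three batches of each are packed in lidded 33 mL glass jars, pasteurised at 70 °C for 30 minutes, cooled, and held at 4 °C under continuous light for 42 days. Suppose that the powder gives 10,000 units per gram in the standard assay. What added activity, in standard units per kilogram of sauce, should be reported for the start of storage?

We start with the arithmetic: 0.3 g/kg multiplied by 10,000 units per gram gives 3,000 units per kilogram at mixing. Storage begins after pasteurisation, though, so we need to ask how much survives.

With a polyphenol antioxidant we might worry about partial chemical degradation, but our additive is an enzyme, which needs its folded structure and bound FAD. Aspergillus niger glucose oxidase inactivates appreciably at around 60 °C, and at 70 °C its half-life is roughly a few minutes or less. Even a generous five minutes gives us six half-lives, leaving about 50 units per kilogram, while two minutes leaves practically nothing. Cooling will not restore it.

Could the jar or sauce protect it? Keeping half the activity would require a half-life near 30 minutes. A 33 mL jar should approach temperature well within the treatment in a water bath, and neither 11% fat nor pH 4 is likely to offer that much protection. The enzyme may consume some oxygen before it denatures, but that would be a pretreatment effect.

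We should therefore report "3,000 U/kg added before pasteurisation", with activity at the start of storage expected to be near zero, pending an assay of the cooled sauce. To store the sauce with 3,000 U/kg, we would add sterile-filtered enzyme aseptically after cooling.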